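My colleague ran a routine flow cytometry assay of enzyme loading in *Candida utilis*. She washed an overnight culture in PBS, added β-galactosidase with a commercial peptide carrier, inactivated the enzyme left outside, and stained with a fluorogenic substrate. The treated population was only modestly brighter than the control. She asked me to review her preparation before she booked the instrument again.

Most people would first digest the wall, but the peptide carrier Xfect delivers this enzyme about equally well to intact cells and spheroplasts. She would just have more fragile cells to pump through the cytometer. I recommended keeping the wall, regrowing the culture in YPD to early log phase below OD600 1, and, above all, replacing PBS during delivery with salt-free 10 mM MES, pH 6.0. Delivered activity may roughly double. This advice rests on Xfect alone, so she should check which carrier she has and run a PBS tube alongside.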